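Ten-nanometre gold particles, coated with citrate, make dye spill from lipid vesicles in saline. Run the test in low salt and almost nothing escapes. The salt, included merely for osmotic balance, possibly stiffens the membrane or aggregates the particles. Either way, the surroundings are a participant in the experiment.

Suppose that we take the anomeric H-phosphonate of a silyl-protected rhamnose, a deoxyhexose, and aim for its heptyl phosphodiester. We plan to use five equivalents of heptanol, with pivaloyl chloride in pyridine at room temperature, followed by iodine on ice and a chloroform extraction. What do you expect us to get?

Ask which molecule our intermediate will meet most often. Enough encounters can make even a reluctant partner matter. Pyridine surrounds this sugar as saline surrounds those vesicles, though its mechanism is different and better understood. With silylated deoxypentoses, it can drive off the activated anomeric phosphorus group, forming plenty of N-glycosyl pyridinium salt. Our rhamnose is untested, but I suspect that we would lose diester in that way too.

To find out, search the crude mixture for that cation by mass spectrometry, and run a second flask in bulky 2,6-lutidine, which should suppress it. Allow that coupling roughly a day, guided by ³¹P NMR, and deliver the iodine in 50:1 lutidine/water so that neither stage sees pyridine. Pencil in about 40%, a figure borrowed from the pentose.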